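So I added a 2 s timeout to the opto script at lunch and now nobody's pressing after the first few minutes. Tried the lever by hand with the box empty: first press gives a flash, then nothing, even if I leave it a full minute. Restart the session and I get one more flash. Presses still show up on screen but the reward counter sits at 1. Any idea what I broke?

Your timeout almost certainly starts but never ends. The first press earns a reward and locks out the rest until a restart clears it. Presses register and the light can fire, so the hardware looks fine. Check these in order:

1. The timeout flag never clears. The reset may be missing, or sit inside the reward branch, which can't run during a timeout. Move the expiry check into the main loop. In a state machine, make sure the timeout state returns to the ready state.

2. The units don't match. If you entered 2000 and the clock counts seconds, the timeout lasts 33 minutes. Use the same units and clock on both sides of the comparison.

3. The timer keeps restarting. If its start time updates on every loop, 2 s never elapses. Set it only when a reward is delivered.

To tell them apart, print the flag, elapsed time and timeout length on each press. Elapsed time passing the limit with the flag still set means the first, numbers on different scales mean the second, and elapsed time stuck near zero means the third.

The simplest rewrite drops the flag and rewards a press whenever the current time is at or past next_allowed. Start that at zero, and on each reward set it to the current time plus 2 s. If animals are waiting, go back to the morning's script.

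Test with the box empty by pressing at 0, 1 and 2.5 s. You should get a flash, nothing, then a flash, with three presses and two rewards logged.

Mark the sessions since lunch as accidental extinction, which explains why the animals quit. Pressing usually returns within a session or two, helped by a few free stimulations if needed.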